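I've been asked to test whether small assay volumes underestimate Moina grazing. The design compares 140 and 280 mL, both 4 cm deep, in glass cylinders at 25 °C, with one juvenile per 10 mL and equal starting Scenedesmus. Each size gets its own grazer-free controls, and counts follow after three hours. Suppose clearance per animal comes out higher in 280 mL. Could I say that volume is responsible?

A referee would first ask whether the algae grow differently in the two sizes, but the separate controls cover that. I'm more interested in what fixing one dimension does to the others. If a space grows while its height stays put, it becomes flatter, and a moving animal may respond to the flatness as well as to the extra room. The measurement can't tell me which it responded to.

My diameters work out at 6.7 and 9.4 cm, so depth over diameter falls from about 0.60 to 0.42. I couldn't have guessed the direction, but for Moina it's known: widening at a fixed depth generally raises clearance. They keep up a higher average speed in flatter water, probably because less upward swimming means less resting. So the supposed result is what shape alone would lead me to expect. I might recommend larger volumes, and someone who obliged by filling a beaker higher would see clearance fall.

I couldn't credit volume, then, because the depth-to-diameter ratio changes grazing even when volume is equal. I'll cross the two. At a ratio of 0.5, I need diameters of 7.1 and 8.9 cm, and at 0.8, I need 6.1 and 7.6 cm. One ratio alone would be less convincing, since proportional scaling still alters absolute depth. Each of the four geometries gets six grazed vessels and six controls, all mixed alike. I'll compare volumes within each ratio, and test whether the volume effect differs between ratios.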